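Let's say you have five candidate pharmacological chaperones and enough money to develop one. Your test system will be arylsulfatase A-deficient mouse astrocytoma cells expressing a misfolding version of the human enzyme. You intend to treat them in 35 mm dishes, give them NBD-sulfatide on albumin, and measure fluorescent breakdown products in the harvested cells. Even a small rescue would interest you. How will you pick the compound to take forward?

To see a small rescue, you have to supply enough substrate and then collect what the enzyme makes of it.

Start with supply. Albumin is a poor carrier for these deficient cells. Swap it for the transfection reagent FuGENE HD and you get three to four times the label, some of it possibly sitting on the surface. Why? The reagent may package sulfatide into positively charged complexes that bind the cell, or it may spread the lipid out regardless of charge. And do use that particular reagent, because TurboFect, ExGen 500 and Lipofectamine 2000 deliver less.

For one subconfluent dish, you dissolve 5 nanomoles of NBD-sulfatide in 1.5 microliters of methanol, mix that with 1.5 microliters of FuGENE HD, and pipette it into the medium. Give it six hours at 37 degrees. Wash, and leave the cells in fresh medium for eighteen hours.

Now, keep that medium! With human fibroblasts, that is where the strong product signals are. Your astrocytoma cells might hold more back, so extract them as well.

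Take a 2 milliliter C18 column and prepare it with one milliliter of methanol and two one-milliliter portions of water. Pass the medium through. Rinse with four one-milliliter portions of 4 millimolar hydrochloric acid, and elute with six milliliters of one-to-one chloroform and methanol. Dry it down and take it up in 200 microliters of that mixture. Develop your thin-layer plate in chloroform, methanol and acetic acid, 190 to 9 to 1, with NBD standards for sulfatide, galactosylceramide and fatty acid. Excite at 473 nanometers and read at 537.

Which band counts? Follow galactosylceramide, because deficient mouse macrophages and microglia release fatty acid without this enzyme. Run wild-type, enzyme-deficient and vehicle-treated mutant controls, and fund the compound that reproducibly lifts galactosylceramide furthest above vehicle, counting medium and cells together.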